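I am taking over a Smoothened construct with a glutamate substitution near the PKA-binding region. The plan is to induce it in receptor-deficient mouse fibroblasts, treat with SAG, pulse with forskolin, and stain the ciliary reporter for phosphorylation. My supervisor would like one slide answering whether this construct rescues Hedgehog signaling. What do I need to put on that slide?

The slide needs two graphs, one for the reporter and one for Gli1 mRNA. Faint staining would not establish rescue, because the W622A/R632A/R633A receptor also dims the reporter and cannot induce Gli1. Equally, flat Gli1 would not tell me that suppression was gone. Since findings differ from lab to lab, I must see both in our cells. I will test my construct alongside null and wild type, each with and without SAG. I will claim transcriptional rescue only if Gli1 rises, and show the staining result whichever way it goes.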